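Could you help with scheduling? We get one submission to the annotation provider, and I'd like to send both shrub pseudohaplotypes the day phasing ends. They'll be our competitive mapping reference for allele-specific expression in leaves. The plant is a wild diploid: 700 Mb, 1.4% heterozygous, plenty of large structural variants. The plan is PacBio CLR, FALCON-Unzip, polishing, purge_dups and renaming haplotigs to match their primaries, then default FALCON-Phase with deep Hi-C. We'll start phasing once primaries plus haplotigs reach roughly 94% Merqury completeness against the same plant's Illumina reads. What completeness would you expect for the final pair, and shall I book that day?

The 94% will count reliable Illumina k-mers found anywhere among the primaries and haplotigs. The annotation provider will receive something different, the two sequences FALCON-Phase emits. For the number to carry over, nearly everything in the first collection has to survive into the second.

Residual CLR errors cost k-mers, but polishing precedes the measurement, so that loss is already counted. Phase switches move alleles between outputs without changing their combined content, so they won't appreciably lower it either. Renaming lets the software associate each haplotig with a primary, but it doesn't establish where the haplotig belongs.

That placement is what worries me. FALCON-Phase aligns haplotigs to their primaries, filters the placements, and uses those remaining to define phase blocks. Haplotigs that place ambiguously or nest within others can be dropped, and wherever no block exists, both outputs receive the primary sequence. Large structural variants make placement harder, and contigs reassigned by purge_dups may overlap existing haplotigs. Deep Hi-C cannot rescue sequence excluded before phasing. Both pseudohaplotypes could therefore look full length while carrying the same allele across the most divergent regions. Reads from genes there would tie or map poorly, undermining the expression comparison.

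I can roughly bound the loss. At 1.4% heterozygosity, with evenly scattered differences, about a quarter of 21-mers span a variant, so one perfect haplotype holds around 80% of the diploid set. I would expect the pair to land between about that level and 94%, with a real risk of falling well short of the upper figure. Nothing measured before placement tells me exactly where.

I wouldn't book the day phasing ends. Run Merqury on the two final files together, using the same read database, and compare the result with the input. If completeness holds near 94%, with little loss of heterozygous k-mers, submit. If it drops materially, find the omitted haplotigs carrying the missing k-mers, and either correct their placements and rephase or include them as labeled alternate contigs. Book your single submission once that recovered sequence is in the files.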